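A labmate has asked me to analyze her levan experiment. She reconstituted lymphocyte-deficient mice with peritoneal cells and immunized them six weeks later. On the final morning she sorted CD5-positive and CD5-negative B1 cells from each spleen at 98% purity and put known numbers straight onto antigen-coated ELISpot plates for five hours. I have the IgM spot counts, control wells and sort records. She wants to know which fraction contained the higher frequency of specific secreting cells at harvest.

Only five hours separate the sort from the readout. The weeks of expansion in the host all came before the fractions were defined.

I would worry if she had sorted first and measured serum weeks after transfer. In that design, B1a recipients can come to contain both subsets, and I would count each in every mouse and relate specific IgM to those counts. The support for that drift is modest and varies from lab to lab, so anyone using that design should check by staining at the endpoint.

On these plates, a rare contaminant has no time to take over, and her question concerns phenotype at harvest, which the sorter recorded. Comparing the fractions directly is appropriate.

First, I will confirm viability and the number of live cells plated from each fraction. Next, I will inspect the well images and use dilutions with distinct, countable spots, keeping the same counting settings throughout.

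For each fraction, I will average replicate wells and subtract the background from matching wells without antigen. The frequency per million is then corrected spots ÷ live cells plated × 1,000,000. As with any sort, I will avoid interpreting a trace signal small enough to come from the 2% impurity.

Both fractions come from the same spleen, so I will plot them as connected points for each mouse. I will report the paired differences with a confidence interval and use a paired test suited to their distribution, counting mice as the replicates.

Finally, I will word the answer as the frequency of levan-specific IgM secretors among splenic B1 cells that were CD5-positive or CD5-negative that morning. Activated cells may lose CD5, so the result makes no claim about their ancestry. The ordinary paired comparison answers what she asked.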